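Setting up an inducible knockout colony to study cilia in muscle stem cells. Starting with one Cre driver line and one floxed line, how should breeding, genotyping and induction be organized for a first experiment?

Aim for a final cross of Cre/+, flox/flox males to flox/flox females, which gives half inducible knockouts and half Cre-negative littermates. Allow eight to nine months to reach the first experiment. I'm assuming Pax7-CreERT2 and a gene such as Ift88. Keep the driver heterozygous, and check which version you have, because some disrupt Pax7.

Breeding takes three generations:

- Cross the driver to flox/flox mice and keep the Cre/+, flox/+ offspring.
- Cross those to flox/flox mice. A quarter of the pups will be Cre/+, flox/flox.
- Set up four to six trios together using those males and flox/flox females, aiming for eight to ten mice per group, balanced by sex.

Maintain some Cre/+ mice without floxed alleles on the same background, since they control for the driver itself. Cre-positive flox/+ mice lose one allele on induction, so don't pool them with controls. For Ift88, that loss can reduce both ciliation and regeneration, so pooling would shrink the apparent knockout effect.

Genotype ear punches at weaning for Cre and the floxed and wild-type alleles, with known positives and a water control. Include an assay for the deleted allele to catch unexpected germline recombination, and regenotype at harvest.

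For induction, once your animal protocol covers it:

- Start at eight to twelve weeks, when most postnatal muscle growth is over.
- Give tamoxifen at 75 mg/kg intraperitoneally for five consecutive days, from a 20 mg/mL stock in corn oil protected from light.
- Dose controls identically, and house any untreated animals separately, because tamoxifen transfers between cagemates.
- Wait about two weeks before injury so that the drug clears and existing protein turns over.

Before committing the cohort, validate deletion in about three mice per genotype. Spare second-generation animals let you do this early. Test recombination in sorted satellite cells, since whole muscle dilutes the signal, and count cilia on isolated fibers stained for Pax7, ARL13B and a centrosome marker. If recombination is poor, add a week or two of tamoxifen chow. If it is good but cilia remain, wait longer.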